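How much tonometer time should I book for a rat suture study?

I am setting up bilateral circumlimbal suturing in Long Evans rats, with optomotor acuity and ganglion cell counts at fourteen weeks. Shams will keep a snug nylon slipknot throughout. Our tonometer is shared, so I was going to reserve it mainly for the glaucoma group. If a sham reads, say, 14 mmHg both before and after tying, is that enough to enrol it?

No, book weekly time for the shams too. In your strain, a snug suture that looks harmless on the day gives sustained ocular hypertension in about one eye in two within three to five weeks. Affected eyes lose both acuity and ganglion cells, which pulls your groups together on both outcomes.

Tie the slipknot loosely enough that the loop visibly stands clear of the conjunctiva. Fewer eyes will become hypertensive, although some still will, and loose shams still lose some acuity. The late rise might come from gradual tightening or from scarring around the buried passes. Regular readings catch it either way.

For your booking, allow a week of alternate-day habituation, a baseline, a reading two minutes after tying, and a weekly awake session between 10 am and noon. Take two measurements per eye and average them if they agree within 2 mmHg. Otherwise, take a third and use the median.

Reserve that slot for all fourteen weeks, and commit now to dropping any sham eye with fewer than 80% of its readings below 20 mmHg.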